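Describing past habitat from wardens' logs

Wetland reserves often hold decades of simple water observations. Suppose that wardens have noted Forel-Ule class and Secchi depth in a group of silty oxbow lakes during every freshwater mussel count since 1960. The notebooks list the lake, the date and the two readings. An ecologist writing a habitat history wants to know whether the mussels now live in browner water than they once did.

Comparing decade averages assumes that wardens could always record brown. Yet the scale has two parts, Forel (1-11) and Ule (12-21), and someone holding only the first gives brown water a plausible but low score.

Select visits with Secchi depths of about 2 m or less, tuning this rough cutoff against full-scale years. For each year, count scores reaching 12. Their near absence, where similarly turbid water in full-scale years would yield many, suggests a ceiling even if the notebooks mention none. Discard such periods completely, and describe change only from when Ule scores appear regularly.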